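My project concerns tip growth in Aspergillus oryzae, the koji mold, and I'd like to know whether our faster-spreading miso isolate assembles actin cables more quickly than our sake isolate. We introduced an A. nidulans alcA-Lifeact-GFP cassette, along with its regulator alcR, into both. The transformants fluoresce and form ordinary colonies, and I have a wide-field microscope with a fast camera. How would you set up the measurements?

Most people would begin with glycerol, trusting it to give gentle alcA expression. In A. nidulans, however, that already makes enough Lifeact to slow cable elongation about sixfold without reducing colony size. If koji behaves similarly, you could end up ranking your isolates by how much probe they make.

Start instead with minimal medium containing **2% threonine and 0.01% glucose**. In A. nidulans, this inducer with a trace of repressor gives less Lifeact than glycerol and mostly restores cable movement. The evidence is thin even there, so your species needs its own calibration.

For each transformant, try perhaps 0.005%, 0.01% and 0.02% glucose in your imaging chambers, overnight at 28°C, with fixed spore numbers and volumes. Select the weakest signal that still lets you follow cable ends. Swollen tips or long, static meshes call for more glucose.

Take an image every 100–200 ms for up to a minute, and divide each in-focus cable's extension by its duration. Before trusting a difference between isolates, confirm it with separately calibrated GFP-tropomyosin strains that carry no Lifeact.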